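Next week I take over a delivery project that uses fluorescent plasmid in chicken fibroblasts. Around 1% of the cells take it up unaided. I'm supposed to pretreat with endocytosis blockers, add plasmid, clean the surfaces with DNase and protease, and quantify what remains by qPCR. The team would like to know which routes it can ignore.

Discarding every route whose blocker fails to lower the signal could lose the real one. In tumor cells that rarely take up short DNA, blockers can raise stripped readings 5- to 30-fold, so I'll check here.

I'll add impermeant dye alongside plasmid and compare drug with vehicle by flow cytometry. If dye-positive cells hold much plasmid relative to normal uptake, I'll first try smaller doses, other blockers or sorting intact cells. If they hold little but labeling or qPCR rises, I'll image stripped, dye-negative cells. Routes with large, unexplained rises stay on our list as untested.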